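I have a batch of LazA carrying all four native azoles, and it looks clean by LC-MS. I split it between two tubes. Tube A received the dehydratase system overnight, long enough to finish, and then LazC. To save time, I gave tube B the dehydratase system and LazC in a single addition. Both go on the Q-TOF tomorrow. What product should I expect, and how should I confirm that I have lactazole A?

Look for different main products in the two tubes, and set up a third tonight with unmodified LazA and every enzyme together.

Tube A should give mainly Dha4-lactazole, 18 Da light, at m/z 692.20 for the doubly charged ion. Clean azoles do not stop the dehydratase from eventually converting all five free serines. Tube B should give mainly a product 18 Da heavy, at 710.21, with one normally dehydrated serine intact. LazC probably closes the ring before that slow site reacts, although the kinetics are inferred. A serine skipped in B can therefore still react in A.

For the third tube, use 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C. Expect native lactazole A at 701.20.

Extract all three ions from every run with windows of about 0.1 m/z. Check the leader amide and look for stalled intermediates within ±100 m/z of the quadruply charged precursor. Locate altered sites by MS/MS, and match native retention time and fragmentation to an authentic standard.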